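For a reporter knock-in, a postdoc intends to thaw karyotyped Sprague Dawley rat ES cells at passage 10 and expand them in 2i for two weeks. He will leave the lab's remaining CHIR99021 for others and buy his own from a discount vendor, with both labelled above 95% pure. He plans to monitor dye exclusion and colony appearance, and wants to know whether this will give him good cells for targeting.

He should do this expansion in the lab's proven inhibitor. With a different source, half or more of a rat ES culture can gain or lose chromosomes in just three passages. Neither of his checks would reliably reveal that, and the purity label does not exclude it.

To qualify the discount product, he should divide one unexposed vial between the two sources, using 3 µM CHIR99021 and 0.5 µM PD0325901. After three or more passages at 48-hour intervals, he should karyotype around 55 metaphases from each, preferably blind, and calculate a 95% confidence interval for the euploidy difference.

Is this certain to protect his cells? No. The proven product does preserve euploidy better than a harmful one, but roughly a sixth to a third of cells will still be aneuploid. The comparison usually catches a 25-point drop and can miss smaller ones. Whether the trouble follows suppliers or individual lots is unresolved, so he should log both and consider testing later lots.

Approve the expansion in the existing product. Approve the substitute only if it meets his euploidy threshold and the interval excludes a drop he would refuse.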